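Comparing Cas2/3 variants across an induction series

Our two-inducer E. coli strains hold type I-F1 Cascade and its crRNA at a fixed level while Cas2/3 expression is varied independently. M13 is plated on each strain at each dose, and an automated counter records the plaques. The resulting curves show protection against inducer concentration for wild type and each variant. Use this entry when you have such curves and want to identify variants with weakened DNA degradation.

Overlapping curves do not show that variants retain activity. Cascade alone can suppress M13, and turning down Cas2/3 cannot expose a defect if protection never required it.

1. Test the targeting crRNA alone, with Cas2/3, with Cascade, and with both at each expression level. This matters most, because it shows what the readout needs. If Cascade alone matches the complete system, conclude nothing about Cas2/3. If protection disappears without Cas2/3, plaques do test its function.

2. Prepare a multicopy plasmid with the PAM and a full-length, fully matched protospacer. PAM-distal mismatches can preserve binding while abolishing cleavage.

3. Transform each strain with this plasmid and separately with a non-target plasmid, because efficient plasmid interference needs Cas2/3. Include wild type, Cascade alone and preferably a nuclease-dead variant.

4. Plate serial dilutions with both inducers and selection for all plasmids, so that cells cannot survive by shedding the system.

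5. Calculate non-target divided by target colonies per microgram. Use at least three independent experiments, since transformation efficiency varies.

6. Score variants against both wild type and Cascade alone. Cascade causes marked partial interference, so only the excess reflects Cas2/3. Rank nothing unless the gap between these controls clearly exceeds the scatter.

7. Confirm with purified proteins, because colony counts are indirect. Incubate 5 nM target plasmid, 30 nM Cascade and up to 1 µM Cas2/3 for one hour at 37 °C. With wild type, expect nicking without ATP, degradation with 2 mM ATP and a regenerating system, and intact non-target DNA. Screen cobalt, manganese and nickel, since magnesium may support only the ATPase.

8. Repeat step 1 whenever the system or target changes. The evidence rests on one type I-F1 system in E. coli, and how binding blocks M13 was not established. Other subtypes and phages, especially lytic double-stranded ones, may behave differently.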